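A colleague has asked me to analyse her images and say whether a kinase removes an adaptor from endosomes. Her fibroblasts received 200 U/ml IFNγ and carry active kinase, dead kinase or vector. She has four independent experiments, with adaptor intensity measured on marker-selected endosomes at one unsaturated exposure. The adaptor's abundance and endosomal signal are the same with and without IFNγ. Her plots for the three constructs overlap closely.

These numbers come from outlining endosomes in one channel and reading adaptor fluorescence in another, so each reflects how much adaptor sits on one compartment. A partial loss would shift the values downward.

I would worry about the interferon dose if it drove the supply or recruitment of the protein. Strong stimulation could then outrun a limited amount of kinase, and I'd need to retest near the induction threshold. But her adaptor is equally abundant and equally recruited without IFNγ. Diluting the cytokine would give me no rising curve to work on, so the existing experiments will do.

I'll carry on with the ordinary analysis. After subtracting background and confirming comparable adaptor expression between constructs, I'll average the endosomes within each condition and experiment. I'll compute 1 − (active mean / control mean) against each control, then put a confidence interval around the four experimental values.

If that interval is tight around zero, I'll tell her the kinase does not appreciably reduce endosomal adaptor in these cells, and send the distributions for her figure.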